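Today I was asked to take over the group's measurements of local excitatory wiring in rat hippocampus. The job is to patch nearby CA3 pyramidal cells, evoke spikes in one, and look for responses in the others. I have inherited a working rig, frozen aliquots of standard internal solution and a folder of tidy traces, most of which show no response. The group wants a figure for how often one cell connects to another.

A hasty count would treat every flat trace as a missing synapse, when I might have silenced that synapse on my way in. Those aliquots contain ATP and GTP, which positive pressure pushes into the tissue. I could get 1% or less from a circuit connected at 4–5%, and the traces would still look tidy.

So what I need most is a second solution lacking both nucleotides. I will interleave the two in different slices, holding age, temperature, subregion and spacing constant. Separating 1% from 4% needs about 500 directions each. I should approach gently and track rundown. Then I will compute connections per tested direction and the ratio between solutions, bootstrapping whole animals for intervals.

Could cut axons explain the silence? I will trace filled cells, since frequent contacts between silent pairs would count against that. If I can borrow a voltage-imaging rig, spike-triggered averages would give me a check without pipettes, though they would miss weak connections.

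I must remember that spill is unproven and masking may vary between preparations. Until I have compared solutions, I will not write "sparse".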